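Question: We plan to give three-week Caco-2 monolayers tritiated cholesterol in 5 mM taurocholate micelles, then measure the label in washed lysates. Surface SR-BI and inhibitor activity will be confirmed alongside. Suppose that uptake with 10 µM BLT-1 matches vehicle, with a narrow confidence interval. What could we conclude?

Best answer: A null obtained with a labelled substitute raises the question of whether the label changed its behaviour. That takes added bulk, charge or greasiness, as when a large tag on an adenosine receptor's tail weakens signalling, probably by obstructing its G protein. In assays like yours, 22-NBD-cholesterol can hide SR-BI activity, probably by passive entry, though reports conflict and its users should check.

Your label merely replaces hydrogen with an isotope of hydrogen. The molecule keeps cholesterol's shape and polarity, so it takes cholesterol's routes. You could read the result in the ordinary way: BLT-1-sensitive transport contributes little to uptake under your conditions. Report the treated-to-vehicle ratio, and use its interval to state the largest contribution compatible with the data.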